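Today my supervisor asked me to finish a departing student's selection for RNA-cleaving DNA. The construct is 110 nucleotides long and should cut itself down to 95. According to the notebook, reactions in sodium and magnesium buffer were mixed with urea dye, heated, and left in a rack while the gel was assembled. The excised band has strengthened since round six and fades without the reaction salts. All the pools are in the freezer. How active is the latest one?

A urea gel can still sort DNA by shape when salt comes along with the sample. Some guanine-rich strands refold within minutes of cooling and run ahead while fully intact. That wait in the rack worries me, then. Simply measuring the band could count folding as cleavage, and the salt requirement fits both.

I cannot say how likely this is, as the evidence is sparse, but I can test it. I'll elute the band, heat it salt-free and rerun it immediately against markers. If it moves back to 110, it was uncut. I'll also label the two ends differently and look for separate 95- and 15-nucleotide pieces.

For the activity measurement and every later round, I'll stop the reaction with twice as much EDTA as magnesium, ethanol-precipitate, wash with 70% ethanol and dissolve in 7 M urea plus EDTA, adding no salt. The gel gets assembled first. Then the tubes get five minutes at 90 °C, and I load without pausing.

If most of the band proves intact, I'll thaw an early pool and begin again that way.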